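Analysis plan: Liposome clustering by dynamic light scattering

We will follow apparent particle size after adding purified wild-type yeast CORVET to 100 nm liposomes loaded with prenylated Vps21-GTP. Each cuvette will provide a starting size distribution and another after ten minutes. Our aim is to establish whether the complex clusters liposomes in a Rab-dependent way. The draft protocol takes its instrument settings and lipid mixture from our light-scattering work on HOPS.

The lipid mixture will be replaced before data collection. CORVET requires high PI3P and an appropriate background to tether efficiently, and a detector cannot report clusters that never form. Unchanged particle size on low-PI3P HOPS liposomes would therefore not demonstrate inactive protein.

Liposomes will contain 10 mol% PI3P. The other 90 mol% will comprise 37.6 dilinoleoyl PC, 18 dilinoleoyl PE, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 18 soy PI, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE, with a dye that the laser does not excite. We will not simplify this, because high PI3P fails in palmitoyl-oleoyl and PC/PE-only backgrounds.

We will begin at one Vps21 per 1,000 lipids, 0.17 mM lipid, 100 nM CORVET and 27 °C. These values come from pelleting assays, so we will confirm that they give usable scattering and recheck tethering if dilution is needed.

The endpoint will be the size increase across replicate cuvettes. We will report Rab-dependent clustering when that increase on the new mixture clearly exceeds both buffer-only and Vps21-free controls.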